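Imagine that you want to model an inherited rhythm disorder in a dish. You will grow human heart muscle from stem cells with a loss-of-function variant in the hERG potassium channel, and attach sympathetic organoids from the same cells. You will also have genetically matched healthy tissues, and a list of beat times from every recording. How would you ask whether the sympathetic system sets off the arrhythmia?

A regular trace tells you only about the stimulus you applied. Most of us would reach for isoprenaline, and in this model it gives faster, orderly beating. But give nicotine under atropine to stimulate the neurons, and the mutant tissue turns irregular while its matched control does not. We know this for two variants of KCNH2, the hERG gene, in one genetic background, so test it in your own line.

Here is how. Each genotype gets two separate challenges: one micromolar isoprenaline, and thirty micromolar nicotine under a hundred nanomolar atropine. Take the standard deviation of the gaps between beats. Has it risen from baseline, and more so in the mutant? Look for extra beats as well, since acceleration alone changes that number.

Could the drugs be acting on the muscle itself? That remains possible, so put nicotine and atropine on mutant muscle without neurons. Some of it stumbles even at rest, so only worsening from its own baseline should worry you.

Run both challenges, then, and never let isoprenaline alone acquit the nerves.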